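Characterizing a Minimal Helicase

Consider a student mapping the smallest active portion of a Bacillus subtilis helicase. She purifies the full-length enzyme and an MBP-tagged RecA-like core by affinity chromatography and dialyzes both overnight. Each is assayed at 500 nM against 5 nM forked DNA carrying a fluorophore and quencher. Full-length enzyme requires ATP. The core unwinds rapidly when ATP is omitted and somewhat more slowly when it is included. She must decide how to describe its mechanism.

Omitting ATP does not ensure that a reaction lacks it. A core can apparently retain nucleotide through a purification that leaves the full-length protein clean. Neither rapid unwinding nor inhibition by added ATP excludes this possibility, so examine it before proposing a contaminant or a new mechanism.

1. Measure A260/A280 for each construct against its dialysis buffer. A ratio around 0.6 is typical of protein, whereas one near 1 points to nucleotide or nucleic acid.

2. Estimate the nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the protein's molar extinction coefficient at 280 nm, including MBP. The calculation assigns all excess absorbance to adenine nucleotide. In this assay, n = 1 would mean a hundredfold excess over DNA.

3. Reserve an aliquot and dialyze the rest against changes of fresh buffer until R levels off near 0.6. Verify by SDS-PAGE that the protein is present and intact. A persistently high ratio calls for a nucleic acid test.

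4. Assay the reserved and redialyzed samples at matched protein concentrations, both with and without ATP. This step matters most. Carryover is supported when dialysis abolishes the unaided activity and ATP restores it. Failure under both conditions suggests damaged protein.

5. Purify a Walker A lysine-to-alanine mutant of the same fusion identically. An inactive mutant argues against a contaminating enzyme. Confirm the fluorescence results on a gel.

If activity survives depletion or mutation, turn to nucleases and passive melting by single-strand binding. Until the checks are complete, report that the core "unwound DNA without added ATP." If dependence returns, report that "unwinding required ATP after extended dialysis, consistent with co-purified nucleotide."

The evidence for this behavior is indirect, and its generality is unknown. Identifying the bound material or establishing its removal requires chromatography or mass spectrometry of a denatured extract.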